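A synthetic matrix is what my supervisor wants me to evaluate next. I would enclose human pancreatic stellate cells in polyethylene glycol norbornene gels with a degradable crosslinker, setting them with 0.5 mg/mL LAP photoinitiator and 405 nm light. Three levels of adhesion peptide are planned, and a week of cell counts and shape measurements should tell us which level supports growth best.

A rushed ranking could blame poor adhesion for curing injury. Illuminated LAP kills these cells and stops their growth at doses that set gelatin methacryloyl, where the antioxidant N-acetylcysteine partly protects them. Whether that carries over to my polymer is unsettled. I'll first embed cells with and without pretreatment (5 mM, two hours, 37 °C, then three washes), comparing live/dead staining, number and shape on days 1 and 7. If it helps, I'll keep it and confirm that cells still respond to the peptide. If both groups thrive equally, I'll drop it.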